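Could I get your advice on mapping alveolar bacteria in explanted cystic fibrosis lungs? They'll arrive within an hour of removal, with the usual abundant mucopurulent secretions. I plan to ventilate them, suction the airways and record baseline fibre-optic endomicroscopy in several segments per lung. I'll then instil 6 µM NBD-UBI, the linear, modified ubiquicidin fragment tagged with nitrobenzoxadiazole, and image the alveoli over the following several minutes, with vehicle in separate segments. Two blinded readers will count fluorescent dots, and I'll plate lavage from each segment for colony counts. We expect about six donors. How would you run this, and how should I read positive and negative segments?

Let's follow the peptide in. It lands in fluid loaded with neutrophil elastase and other host and bacterial proteases, which suction won't clear from distal airspaces and an hour's transport won't inactivate. As a linear chain rich in arginine and lysine, it offers many cleavage sites. Once cut, it loses membrane affinity, and NBD left in water is dim.

Could it bind first? Some might, but we need labelling to persist for minutes, and in secretions this purulent, cleavage probably occurs on that same timescale. Meanwhile, anionic DNA and mucin compete for the surviving peptide. We should therefore expect weak or absent dots in culture-positive segments, especially the most inflamed ones, and vehicle won't reveal why.

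Before using a lung, we should incubate the probe in minimally diluted cystic fibrosis secretions at 37°C, checking integrity by LC-MS and labelling of added bacteria at zero, two, five and ten minutes. We'll probably need a protease-resistant version, such as a cyclised analogue, that passes the same test. Then we image, lavaging afterwards.

With the present probe, we read dots above baseline and vehicle as probable bacteria, supported by culture, although lavage also samples airways. Negative segments are uninterpretable and cannot be mapped as bacteria-free.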